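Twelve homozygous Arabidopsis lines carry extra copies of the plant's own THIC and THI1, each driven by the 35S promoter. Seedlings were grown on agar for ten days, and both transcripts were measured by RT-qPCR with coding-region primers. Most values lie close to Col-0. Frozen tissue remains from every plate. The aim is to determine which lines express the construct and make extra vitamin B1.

Each value arises from two templates, because coding-region primers amplify native transcript, N, and transgenic transcript, G. Relative to the wild-type amount, N₀, the reading is

R = (N + G)/N₀.

Reading R ≈ 1 as G ≈ 0 assumes that N stays constant. However, thiamin pyrophosphate (TPP) represses native THIC through a riboswitch, and native THI1 apparently falls too, despite having none. If G merely replaces what N loses, R stays near 1. Free thiamin can rise more than tenfold in such plants.

One equation cannot fix two unknowns, so measure G for each gene through a transcribed region unique to the construct. Confirm that Col-0 gives no signal, and calibrate to a weak, confirmed overexpressor. This scale differs from R, so subtraction cannot recover N. Native repression is an inference from limited evidence, which you can test by assaying a native-only untranslated region.

Expression does not guarantee accumulation, so measure thiamin, thiamin monophosphate and TPP individually by LC–MS/MS in the frozen tissue. Report free thiamin separately from their molar sum. Suspect silencing when G is undetectable and metabolites resemble Col-0.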